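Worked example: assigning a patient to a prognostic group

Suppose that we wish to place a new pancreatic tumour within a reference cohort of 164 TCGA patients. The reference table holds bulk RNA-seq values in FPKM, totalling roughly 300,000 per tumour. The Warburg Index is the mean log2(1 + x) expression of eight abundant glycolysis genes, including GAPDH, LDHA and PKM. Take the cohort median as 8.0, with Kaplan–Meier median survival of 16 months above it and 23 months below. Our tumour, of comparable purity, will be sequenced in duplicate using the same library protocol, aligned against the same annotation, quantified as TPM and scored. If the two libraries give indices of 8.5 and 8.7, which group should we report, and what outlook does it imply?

Report the low-index group, whose median survival was 23 months.

Both readings appear to exceed 8.0, but they are in TPM and the threshold is in FPKM. Is that difference large enough to matter? TPM totals one million, against roughly 300,000 here for FPKM, so each value is about 3.3 times larger. For abundant genes the added 1 is negligible, and the index rises by about log2(3.3), or 1.7. On the reference scale, our libraries therefore score roughly 6.8 and 7.0, well below the median. Their agreement cannot reveal an offset that both share.

Requantify in FPKM for the final report, and present 23 months as a group median, around which individual survival varies widely.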